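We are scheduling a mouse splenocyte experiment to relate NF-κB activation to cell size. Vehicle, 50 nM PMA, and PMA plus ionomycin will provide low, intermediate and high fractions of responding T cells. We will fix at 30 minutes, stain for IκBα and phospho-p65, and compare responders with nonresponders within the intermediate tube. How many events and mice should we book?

Both numbers depend on getting a mixed population by omitting one of two stimuli. That expectation comes from what cells need to carry out a whole program. An individual pathway near the start can need less, so removing an input may leave the responding fraction unchanged.

Ionomycin is needed for full cytokine output, but PMA probably engages IκB kinase through protein kinase C without it. Your intermediate tube may thus contain almost no true nonresponders. Collecting more events would just fill out the tail of an activated peak, which you would mistake for a separate group.

In human blood mononuclear cells, 50 nM PMA alone activates NF-κB in essentially all T and B cells at 30 minutes, though not robustly in monocytes. I suspect that mouse T cells behave similarly, but check before booking. Use one spleen for your three conditions plus a downward PMA titration, all for 30 minutes at 37°C, and overlay both markers on vehicle. If the entire peak moves at 50 nM, look for a lower dose that gives distinguishable responders and nonresponders, and base your numbers on that. If none does, analyze signal intensity as a continuous variable.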